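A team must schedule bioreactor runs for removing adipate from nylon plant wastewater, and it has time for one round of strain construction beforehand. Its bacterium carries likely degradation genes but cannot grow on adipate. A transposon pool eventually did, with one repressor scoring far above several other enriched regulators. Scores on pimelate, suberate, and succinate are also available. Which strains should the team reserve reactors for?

The booking depends on what enrichment measures. A mutant doubling d times multiplies by 2^d, so its normalized log2 enrichment is d − d(typical). Here d(typical) is near zero. Ten doublings therefore score about ten, however slowly they occur, and another repressor may still throttle the pathway.

Seek that repressor among the modest hits, looking for strong enrichment on pimelate or suberate, none on succinate, and depleted catabolic neighbors. Build the top deletion, the partner deletion, and the double simultaneously, since the partner may help only in combination. Such pairing has little precedent, so assign reactors after comparing growth curves.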